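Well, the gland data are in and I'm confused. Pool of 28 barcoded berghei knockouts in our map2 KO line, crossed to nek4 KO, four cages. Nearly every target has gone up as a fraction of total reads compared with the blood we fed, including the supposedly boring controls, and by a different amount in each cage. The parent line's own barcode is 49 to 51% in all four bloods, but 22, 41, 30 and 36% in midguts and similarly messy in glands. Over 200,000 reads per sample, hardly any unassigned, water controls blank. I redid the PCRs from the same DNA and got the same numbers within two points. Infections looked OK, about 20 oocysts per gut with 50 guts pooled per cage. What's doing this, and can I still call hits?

Most likely it's the map2 background, which isn't reliably neutral after fertilisation, possibly through impaired sporozoite development. Meiosis separates the two barcodes, so losing map2 knockout progeny inflates every target's share. Your oocyst numbers and repeat PCRs argue against sampling noise.

You can call provisional hits. Exclude the parent barcode, normalise to neutral controls within each cage, and require consistent depletion against blood across all four. That can't remove interactions with map2, so confirm with clonal knockouts. Remake any further pools in a hap2 knockout, checking that its barcode stays near 50% through to glands.

Two less likely causes:

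1. Wild-type contaminants in the parent could self. Test the pool without nek4 for intact map2, exflagellation and oocysts, and reclone if positive.
2. Vector DNA could have contaminated the extracts, which water controls would miss. PCR for backbone, and re-extract with uninfected guts as blanks.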